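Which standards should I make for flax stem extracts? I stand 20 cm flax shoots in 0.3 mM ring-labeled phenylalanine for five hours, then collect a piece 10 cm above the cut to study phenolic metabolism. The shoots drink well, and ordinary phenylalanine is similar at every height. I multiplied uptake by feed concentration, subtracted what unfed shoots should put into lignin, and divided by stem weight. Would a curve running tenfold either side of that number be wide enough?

Your sample sits 10 cm from the cut, so its label must first pass a long stretch of lignifying tissue. In Arabidopsis, free label beyond the lowest 2 cm is around twenty to thirty times scarcer than within it, probably because the base withdraws phenylalanine from the xylem and consumes it. Brisk drinking and even native pools do not rule this out.

Your calculation also counts all untraced label as free amino acid, and uses an unfed consumption rate although feeding appears to increase lignification. It could be a hundredfold high, putting your samples below the lowest standard.

Feed a few shoots, rinse them, and measure labeled and unlabeled phenylalanine in successive 2 cm pieces. Start with upper standards centered on one-twentieth of the basal labeled value. If that value were 70 nmol/g, you would center near 4 and cover about 0.2–100. Make sure the unlabeled pool is covered too.

These proportions come from narrow evidence in another species, so let your own 10 cm extract decide the final curve.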